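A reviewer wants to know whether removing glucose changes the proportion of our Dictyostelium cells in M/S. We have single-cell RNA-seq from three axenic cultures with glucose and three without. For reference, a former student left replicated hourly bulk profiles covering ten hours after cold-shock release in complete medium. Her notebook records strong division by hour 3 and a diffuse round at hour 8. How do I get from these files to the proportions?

Your answer hinges on the reference hours. Calling hours 2–4 M/S and hours 6–8 G2 would tend to count growing cells as dividing, and could turn an increase into a decrease. Messages accumulate before division is seen, and that strong first round carries little of the ordinary M/S pattern.

1. Set hours 0–2 aside. Start with hours 5–7, preceding the diffuse round, as M/S, and hour 3 as growth.
2. Verify those windows, since their support is limited. Cluster the glucose-fed cells, then test cytokinesis-cluster and translation-cluster markers against the genes peaking each hour. Use hypergeometric tests with jointly measured genes as background, and move the windows if needed.
3. Keep genes peaking in the M/S window that significantly exceed the growth sample. Make sure ribosomal genes don't dominate.
4. Score all six cultures together, apply one cutoff, and compare proportions with cultures as replicates.

Tell the reviewer these are proportions of cells expressing M/S genes. Without glucose, cells can express them while apparently stalled in late G2, so a claim about active division needs cell counts or PCNA imaging.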